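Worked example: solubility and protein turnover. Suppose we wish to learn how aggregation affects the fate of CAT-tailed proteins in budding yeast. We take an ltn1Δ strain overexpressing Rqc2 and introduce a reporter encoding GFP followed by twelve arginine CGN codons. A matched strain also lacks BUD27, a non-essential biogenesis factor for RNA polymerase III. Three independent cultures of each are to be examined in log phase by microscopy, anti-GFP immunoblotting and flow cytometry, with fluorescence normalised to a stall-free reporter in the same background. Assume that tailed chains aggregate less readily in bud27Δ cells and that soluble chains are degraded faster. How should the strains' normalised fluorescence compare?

Normalised fluorescence should be lower in the bud27Δ strain.

Without Ltn1, stalled GFP chains escape ubiquitination at the ribosome and receive CAT tails from Rqc2. Aggregation shelters these chains, whose GFP can remain fluorescent. Keeping more of them soluble speeds their removal and lowers the steady-state signal.

Could impaired RNA polymerase III instead abolish stalling? That is unlikely, because scarcer tRNA would tend to slow decoding further, and twelve consecutive CGN codons remain a strong obstacle. General changes in protein synthesis largely cancel against the stall-free reporter.

We therefore expect dimmer cells with fewer foci, and an immunoblot that still shows tailed chains but less high-molecular-weight material.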